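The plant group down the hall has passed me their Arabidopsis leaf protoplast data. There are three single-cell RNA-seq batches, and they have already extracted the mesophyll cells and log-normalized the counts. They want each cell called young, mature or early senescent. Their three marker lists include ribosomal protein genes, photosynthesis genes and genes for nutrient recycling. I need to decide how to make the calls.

The natural first move is to run `score_genes` and pick each cell's maximum. But ribosomal and photosynthesis transcripts are plentiful in mesophyll, so many will sit in the top expression bin, where supposed peers differ greatly in abundance. Subtracting those controls would tilt each list by a different amount. I could end up calling nearly everything mature for purely arithmetic reasons.

I'll start with Adjusted Neighborhood Scoring. After combining the batches, I'll line up all genes by mean expression. Markers among the 50 most abundant have to go because they cannot be matched, and I'll ask for more genes if that guts a list. For each stage, I'll set its markers aside, slide a 100-gene window along the rest, and find the window averaging closest to each marker's mean. In every cell I'll subtract that window's mean expression from the marker, average across markers, and choose the leading stage.

I can't assume good accuracy in leaves, so I'll check that scores center near zero and that different stages lead in independently identified groups.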